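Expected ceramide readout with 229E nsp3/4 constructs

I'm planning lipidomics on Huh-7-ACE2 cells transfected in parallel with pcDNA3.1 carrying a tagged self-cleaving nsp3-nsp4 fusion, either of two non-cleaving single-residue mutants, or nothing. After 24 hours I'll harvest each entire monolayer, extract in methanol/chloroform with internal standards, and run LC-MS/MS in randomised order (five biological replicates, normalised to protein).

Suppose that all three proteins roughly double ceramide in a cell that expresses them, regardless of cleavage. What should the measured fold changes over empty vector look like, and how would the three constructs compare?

All three constructs should raise ceramide by a similar amount, roughly 1.3- to 1.6-fold over empty vector if about 30–60% of the cells express them.

Harvesting the whole monolayer averages expressing cells with their untransfected neighbours. If a fraction f of cells doubles its ceramide, the measured fold change is about 1 + f, so 40% expression gives 1.4-fold. Internal standards and protein normalisation correct for recovery and sample amount, leaving that average as it is.

Unequal delivery could in principle separate the constructs, but these plasmids share a backbone and size, differ at single codons, and enter the same cells in parallel. With comparable DNA preparations, their efficiencies should be close. Even 40% versus 50% would give 1.4- versus 1.5-fold, a difference of about 7% that is within ordinary replicate scatter for lipidomics.

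Across your five replicates, expect the self-cleaving fusion and both mutants to cluster together above empty vector, consistent with a ceramide increase that does not require cleavage.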